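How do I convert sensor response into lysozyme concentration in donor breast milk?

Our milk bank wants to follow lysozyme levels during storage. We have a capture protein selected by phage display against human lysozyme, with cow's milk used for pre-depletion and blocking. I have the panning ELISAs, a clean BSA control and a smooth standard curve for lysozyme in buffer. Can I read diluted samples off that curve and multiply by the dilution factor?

That works only if the response comes from lysozyme, so check α-lactalbumin before calculating anything. It shares lysozyme's fold and was in your blocker. Binders can survive milk depletion and recognise it as tightly as lysozyme, which BSA cannot reveal. Breast milk generally contains considerably more α-lactalbumin than lysozyme, so even weaker binding could inflate your concentrations.

Look for high milk-only signal in your panning ELISAs, but test purified bovine and human α-lactalbumin regardless, recording their calcium state. How often depletion fails is not established.

Titrate both alongside lysozyme in your final sensor orientation. For a roughly micromolar binder, double from about 0.08 to 10 µM, adding lower points if it saturates. Include BSA and charge-matched cytochrome c at 10 µM, and run the parent scaffold against everything.

Calculate Kd(α-lactalbumin)/Kd(lysozyme) with one model, treating any Kd above your range as approximate. The ratio for the human protein must greatly exceed its molar excess in your samples. Otherwise, consider reselecting with a different blocker and α-lactalbumin counter-selection, and measure selectivity again before calibrating.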